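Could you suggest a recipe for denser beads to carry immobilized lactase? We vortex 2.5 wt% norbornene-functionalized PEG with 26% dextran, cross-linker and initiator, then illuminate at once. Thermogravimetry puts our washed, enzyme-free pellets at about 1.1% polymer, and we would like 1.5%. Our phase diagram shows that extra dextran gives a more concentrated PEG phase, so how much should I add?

Raise the overall PEG instead. The diagram describes equilibrium, whereas vortexing seems to partly homogenize the phases, leaving pellet content roughly linear in total PEG concentration.

Prepare 2.5, 3.8 and 5.3% PEG, staying well within the two-phase region with the dextran-rich phase in excess. Cure immediately, because prolonged standing increases polymer content. Measure identically swollen and packed pellets, fit a line with an intercept, and interpolate to 1.5%. Bead stiffness also depends on the phase volume ratio.

Few formulations support this approach, so confirm that extra dextran alone barely changes your pellet content.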